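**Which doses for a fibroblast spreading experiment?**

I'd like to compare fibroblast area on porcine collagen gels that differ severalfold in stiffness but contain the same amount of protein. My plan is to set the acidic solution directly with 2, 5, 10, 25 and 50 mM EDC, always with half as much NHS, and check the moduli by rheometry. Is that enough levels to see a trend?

**Best answer:** The NHS proportion matters more than the number of levels. Start with one NHS per ten EDC. In tilapia skin collagen set this way, half or equimolar NHS yields a smaller, less regular spread of moduli, which would leave your cells less contrast to respond to. Your bottom three doses are also poor bets: at a ratio of 0.1, that collagen is still unstable at 10 mM EDC.

Pig collagen won't necessarily follow suit, so run a pilot in triplicate at final EDC/NHS concentrations of 22/2.2, 50/5 and 100/10 mM. Combine acidic collagen with aqueous EDC, NHS and NaCl, everything ice-cold and unneutralized. Leave overnight at 25 °C, then give six 40-minute PBS washes. At 24 hours, check at 37 °C that storage modulus exceeds loss modulus.

The tilapia benchmarks at 0.3 wt% are about 150, 800 and 1,500 Pa. If your span is too small, try other ratios and collagen concentrations. Otherwise, pick evenly spaced moduli from your porcine curve and seed the fibroblasts on those.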